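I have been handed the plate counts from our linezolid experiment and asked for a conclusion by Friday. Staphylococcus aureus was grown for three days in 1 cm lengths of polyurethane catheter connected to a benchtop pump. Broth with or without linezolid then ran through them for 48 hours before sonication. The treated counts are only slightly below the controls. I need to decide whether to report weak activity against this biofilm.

Ordinarily I would take the counts at face value, which can mislead when whole tubes have sat under an animal's skin. Nothing flows there, and host cells and tissue clog the bore, probably keeping systemic drug out. For that design I would halve the pieces lengthwise before inoculating and lay their open sides down on the tissue. But our pump carried linezolid through the bore, with no host to plug it. I will calculate control minus treated mean log10 CFU and report weak activity at this concentration and exposure time.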